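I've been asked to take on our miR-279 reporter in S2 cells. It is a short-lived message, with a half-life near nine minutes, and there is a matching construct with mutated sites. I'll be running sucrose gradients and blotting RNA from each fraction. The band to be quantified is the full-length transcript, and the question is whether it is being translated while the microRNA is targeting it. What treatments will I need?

An unstable microRNA target on a gradient Northern makes me think of actinomycin D. In S2 cells, ribosome-bound decay fragments of such a reporter are faint with emetine alone and prominent if a short transcription block precedes it. But I'm scoring the intact message, which is visible with transcription running. A block would only drain the band I need. The usual comparison of emetine with harringtonine will do.

First, I'll split each culture, targeted and mutant, into two matched portions, leaving transcription on in all four.

Second, I'll give one portion emetine, which holds elongating ribosomes in place. The other gets harringtonine, which traps newly initiating ribosomes at the start codon while those already elongating finish. I must allow enough time for that run-off.

Third, I'll chill and lyse the cells in the same way, clear the lysates and load equal amounts on identical gradients.

Fourth, I'll record absorbance as I collect fractions. Polysomes should be intact with emetine and largely collapse toward 80S with harringtonine. If they don't collapse, I need to fix the treatment before interpreting any blot.

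Fifth, I'll add the same amount of spike-in RNA to each fraction to track recovery, then extract, blot and probe for the reporter. I'll also probe a well-translated housekeeping message as a positive control for run-off.

Sixth, I'll divide each fraction's corrected full-length signal by the sum across its gradient. That lets me compare distributions even if the mutant is more abundant.

Heavy sedimentation alone won't show translation, since other large complexes can sediment there too. A shift toward lighter fractions with harringtonine is the evidence that the message carried moving ribosomes. I'll book the rotor for four gradients and leave actinomycin D out.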